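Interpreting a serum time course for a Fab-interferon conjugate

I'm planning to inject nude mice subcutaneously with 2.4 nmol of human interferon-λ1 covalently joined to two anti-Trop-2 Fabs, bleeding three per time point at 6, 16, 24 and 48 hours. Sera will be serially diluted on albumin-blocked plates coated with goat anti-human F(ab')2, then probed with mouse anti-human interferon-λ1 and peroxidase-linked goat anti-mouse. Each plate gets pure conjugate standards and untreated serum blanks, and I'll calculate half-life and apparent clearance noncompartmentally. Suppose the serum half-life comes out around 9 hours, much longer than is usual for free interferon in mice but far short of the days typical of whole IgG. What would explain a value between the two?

Your sandwich ELISA captures the Fab and detects the interferon, so it measures molecules that still carry both. Serum persistence of such proteins depends largely on kidney filtration and on rescue from lysosomal degradation by the neonatal Fc receptor, FcRn.

Free interferon-λ1, at roughly 20 kDa, is filtered rapidly. Two Fabs bring it to roughly 120 kDa, well above the filtration threshold of about 60 kDa. However, the conjugate has no Fc, so it misses the recycling that keeps IgG circulating for days.

Could inactive conjugate be inflating the value? The assay does not measure activity, but cleaved pieces give no signal, and substantial inactivation of an otherwise intact, recognizable protein within hours is unlikely. Even then, that molecule would still be circulating, so the explanation for its clearance would stand.

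A half-life of about 9 hours is therefore what you would expect from a protein too large for rapid renal filtration but lacking FcRn salvage. Gradual absorption from the subcutaneous site may also lengthen the apparent value.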